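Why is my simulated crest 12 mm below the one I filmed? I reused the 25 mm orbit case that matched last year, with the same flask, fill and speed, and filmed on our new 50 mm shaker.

Your simulation is still shaking on a 25 mm orbit, while the filmed flask was on 50 mm. At the same speed, doubling the orbit doubles the centrifugal acceleration, so the real liquid climbs higher. That could well explain the whole 12 mm.

1. Change the orbit radius from 0.0125 m to 0.025 m, since shakers are normally specified by diameter. Update both horizontal components and any hard-coded acceleration, leaving the speed alone.
2. Check that the refined wall mesh extends comfortably above the filmed crest, and keep the time step under Courant control, with an interface limit of about 0.5.
3. Ramp the forcing over two or three revolutions, then run until the crest height repeats for about five more.

If a gap of more than a few millimetres survives, tape a pen to the tray to trace the true orbit, and check the loaded speed from your video. Also make sure you are reading the bulk crest, as the wet film can extend above it. Leave the contact angle and other settings that matched last year as they are.

If you need a comparison before a new run can finish, film the flask on a 25 mm shaker, where the existing case should still match.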